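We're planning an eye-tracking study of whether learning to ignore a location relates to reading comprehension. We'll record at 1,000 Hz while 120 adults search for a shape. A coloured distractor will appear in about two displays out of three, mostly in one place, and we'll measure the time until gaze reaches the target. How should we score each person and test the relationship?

The natural score, rare-location minus frequent-location time, expresses how much of a disturbance someone escapes. Any such measure tends to rise with the disturbance itself, and may sort people by that instead. Protein trees have a comparable problem: sequences that merely change slowly can be grouped as relatives, probably because the fast ones draw together.

With button presses, people whose attention is captured more strongly get larger suppression scores. I suspect the same of gaze. If poor readers are more distractible, they could then appear to be the better learners.

To find out, analyse the displays without a distractor too. Define capture as rare-location minus distractor-absent time, giving each score its own half of the rare-location trials, and plot one against the other. Report the correlation with comprehension both alone and controlling for capture.

Don't assume that eye tracking makes the score reliable, either. Estimate reliability from thousands of random splits, corrected with 2r/(1+r), with and without bivariate outliers, since a handful of people can inflate it. Claim a link to learning only if it withstands both their removal and the adjustment.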